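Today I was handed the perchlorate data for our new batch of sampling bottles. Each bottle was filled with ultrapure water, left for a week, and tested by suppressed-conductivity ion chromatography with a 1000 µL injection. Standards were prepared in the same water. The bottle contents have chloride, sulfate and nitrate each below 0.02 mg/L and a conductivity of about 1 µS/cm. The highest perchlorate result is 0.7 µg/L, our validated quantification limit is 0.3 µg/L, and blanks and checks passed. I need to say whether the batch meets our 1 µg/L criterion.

I will report the values as measured and pass the batch. The existing calibration suits these samples.

A reading just under 1 µg/L from such a big injection would worry me in tap water. There, tens of milligrams per litre of chloride and sulfate produce a tail that distorts perchlorate, and results against clean standards can be 30–50% low. That behaviour varies among laboratories, so when I next run tap water I should check it with a spike at the limit.

These bottles, though, held ultrapure water, and it stayed almost free of ions. The measured anions are negligible, and the conductivity rules out appreciable bicarbonate too. Samples and standards have essentially the same background, so the passing checks really do represent the samples. Cartridge cleanup would have nothing to remove, and dividing by a tap-water recovery would create a false failure.

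I will look over the integrations as usual and record a maximum of 0.7 µg/L, which is quantifiable and within the criterion.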